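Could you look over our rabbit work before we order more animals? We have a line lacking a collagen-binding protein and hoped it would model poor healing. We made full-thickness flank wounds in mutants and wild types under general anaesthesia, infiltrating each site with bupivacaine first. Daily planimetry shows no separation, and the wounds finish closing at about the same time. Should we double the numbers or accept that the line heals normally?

I would spend the next animals on a comparison without the infiltration. Bupivacaine can suppress early closure well after sensation returns, costing normal animals their head start while leaving the finishing date alone. Doubling numbers would just measure that flattened difference more precisely. The evidence is from mice and is not consistent between labs, so you need to test it in rabbits.

1. Arrange replacement pain relief with your veterinarian. Keep it identical in every arm, since systemic drugs can also alter healing.
2. Allocate mutants and wild types at random to saline or bupivacaine, operating on all groups in the same sessions.
3. Scale each wound to its initial area. Add the daily trapezoids, (today's fraction + tomorrow's)/2, across days 0–5, and average within each rabbit.
4. Calculate mutant minus wild type for each injection, then the difference between those gaps and its confidence interval. Power this contrast using your existing variance.

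If bupivacaine slows wild types and reduces a gap seen with saline, it was concealing your phenotype. Hold off describing the line as normal until you know.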